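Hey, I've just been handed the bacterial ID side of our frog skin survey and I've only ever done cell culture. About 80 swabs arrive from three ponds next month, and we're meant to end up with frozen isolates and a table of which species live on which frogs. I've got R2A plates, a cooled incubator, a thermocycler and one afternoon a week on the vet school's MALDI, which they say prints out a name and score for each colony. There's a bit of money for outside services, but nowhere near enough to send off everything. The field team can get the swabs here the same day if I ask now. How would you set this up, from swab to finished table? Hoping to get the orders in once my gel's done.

I'd run everything through MALDI, group matching spectra, and send only representatives for 16S gene sequencing, since veterinary libraries miss many frog bacteria.

- Ask now for chilled, same-day delivery, ideally in batches. Request fresh gloves and a sterile water rinse for each frog, plus blank swabs at each pond.
- Vortex each swab in 1 mL of sterile saline and spread 100 µL of neat, 1:10 and 1:100 suspensions on R2A. Incubate at 18 to 20 °C for up to two weeks.
- Pick about five different-looking colonies per frog and restreak until pure. Freeze in R2A broth with 20% glycerol at minus 80 °C.
- Spot fresh growth in duplicate with formic acid and matrix, allowing about 40 isolates per afternoon initially. Scores from 2.0 give a provisional species, and 1.7 to 1.99 a genus. A species missing from the library can still pass 2.0 under a close relative's name. This varies between labs, so check your named clusters by sequencing too.
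- Ask the vet school to help cluster the spectra. Sanger sequence nearly the whole 16S gene from one or two isolates per cluster, unnamed groups first, and compare with type strains (each species' official reference).
- Record frog, pond, freezer position, cluster, name and evidence for each isolate, then build your table from that. Stop at genus unless sequencing clearly supports one species, and remember that absence only means not cultured.

Order swabs, saline, spreaders, loops, broth, glycerol, cryovials, PCR mix and 27F/1492R primers, and budget for roughly 1,000 plates. Check who supplies MALDI targets and reagents, and arrange biosafety approval, usually level 2 for unknowns. Freeze leftover swab suspension in glycerol too, so you can replate.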